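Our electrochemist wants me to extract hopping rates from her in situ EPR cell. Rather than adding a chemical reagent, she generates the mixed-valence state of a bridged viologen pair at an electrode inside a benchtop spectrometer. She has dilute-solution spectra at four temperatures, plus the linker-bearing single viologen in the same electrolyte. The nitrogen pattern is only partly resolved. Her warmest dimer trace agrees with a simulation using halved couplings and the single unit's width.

Making the radical at an electrode changes nothing about what lies inside those lines. Unresolved protons still get averaged by hopping, and the resulting narrowing can conceal exchange broadening. I therefore cannot read her agreement as evidence for the fast limit, or expect nitrogen alone to yield sound rates.

The benchtop instrument cannot give me the missing couplings, so frozen samples of both radicals must go out for ¹H ENDOR. Provided their spectra coincide, I will simulate the monomer's and take its largest isotropic proton couplings. These will switch on and off with the nitrogens as the electron arrives at and leaves each site.

The widths must come from her own cell, under the same acquisition settings. For all four temperatures, I will fit the monomer again with the expanded model and essentially no exchange. That residual width replaces the apparent one, which would double count protons. Only the rate then varies for the dimer.

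I know of no validation for this setup, so I will compare against proton-free fits and check near-infrared bands for coherent delocalization.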